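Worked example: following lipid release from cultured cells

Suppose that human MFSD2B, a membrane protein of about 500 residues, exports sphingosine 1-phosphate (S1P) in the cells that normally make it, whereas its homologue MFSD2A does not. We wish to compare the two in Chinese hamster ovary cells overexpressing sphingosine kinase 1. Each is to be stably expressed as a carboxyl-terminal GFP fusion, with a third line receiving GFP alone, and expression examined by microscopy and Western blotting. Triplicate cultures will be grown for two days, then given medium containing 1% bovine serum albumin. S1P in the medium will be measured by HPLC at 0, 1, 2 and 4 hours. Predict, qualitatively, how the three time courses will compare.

Let's start with what the HPLC sees, which is S1P in the medium, however it arrived. Sphingosine kinase 1 gives all three lines an internal supply, but the charged headgroup keeps S1P from crossing the membrane readily. Albumin binds whatever reaches the outer surface, so accumulation should mainly report transport.

Now we imagine that MFSD2B does nothing. We might still see some S1P carried in with the albumin or residual serum, but that would be present at time zero in every line. Endogenous transporters and damaged cells could add a slow rise. To hide the comparison, that release would have to rival an overexpressed exporter, and CHO cells ordinarily release little S1P. To mimic export, substantial damage would have to occur in just one line, which is unlikely for stable cultures over four hours. We would therefore get three low, similar curves.

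Could the fusion be inactive in this host? The tag might trap it inside the cell, or it might need a partner found only in blood cells. Microscopy will show whether it reaches the surface, and the blot whether it is intact. Transporters of this family generally carry their whole pathway in one polypeptide and often tolerate carboxyl-terminal GFP. We would need an almost complete loss of activity to change a qualitative prediction, and nothing here suggests that.

So we draw three curves starting from about the same low value. The MFSD2B-GFP curve climbs through 1, 2 and 4 hours, roughly linearly at first and perhaps bending as supply or degradation becomes limiting. The MFSD2A-GFP and GFP-only curves stay close together and well below it, flat or rising only slightly.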